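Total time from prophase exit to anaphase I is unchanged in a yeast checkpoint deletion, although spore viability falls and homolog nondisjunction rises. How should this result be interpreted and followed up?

The gene matters for accurate segregation, but an unchanged total doesn't establish normal timing. In mad2Δ and mad1Δ, cells take longer from prophase exit to metaphase I and then spend less time in metaphase, so the two changes can cancel. Check that first if yours is one of these. A checkpoint may also delay only the few cells with faulty attachments, so losing it can raise nondisjunction while barely moving the median. Alternatively, the protein may promote biorientation directly, as Bub1 and Bub3 do through Sgo1 and Ipl1.

I would first reanalyse the movies, comparing full distributions and dividing the interval where the reclustered kinetochores split in two, or at spindle pole separation if that is all you have. Then image a kinetochore or pole marker, Rec8 or Pds1, and homozygous centromere dots every three to five minutes, with about 100 cells per strain across three runs, to relate each cell's timing to its outcome. Score anaphase by loss of bulk Rec8 or Pds1, since spindle elongation can mislead when attachments are poor, and Cdc14 release can call it too early in mad2Δ and mad1Δ.

To test the checkpoint itself, remove tension with spo11Δ and ask whether the deletion abolishes the delay in Pds1 destruction, using mad2Δ as a control. To test whether time is limiting, delay anaphase with a reversible Cdc20 block. Rescue would suggest that cells need longer to correct errors, whereas persistent nondisjunction would point to an attachment or crossover defect.

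Check the tetrads too. An excess with two or zero viable spores fits meiosis I nondisjunction, and flanking markers will show whether crossovers are reduced. Confirm the phenotype in freshly made diploids, because checkpoint mutants accumulate aneuploidy.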